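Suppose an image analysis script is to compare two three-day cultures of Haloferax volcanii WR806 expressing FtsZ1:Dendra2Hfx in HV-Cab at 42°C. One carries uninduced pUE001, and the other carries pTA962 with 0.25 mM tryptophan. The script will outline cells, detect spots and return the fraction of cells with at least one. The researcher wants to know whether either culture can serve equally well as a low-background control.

A quick reading would call the cultures equivalent, because their fractions come out similar. The calculation shows why.

Let a cell contain n detected spots, each with a background-corrected brightness b. Its score is 1 whenever n ≥ 1, and the reported fraction is the sum of scores divided by the number of cells. Once one spot passes the detection threshold, neither n nor b affects the score.

An uninduced pUE001 cell with several small spots of brightness b therefore scores 1. So does a pTA962 cell with one large focus near 10b. To recover the difference, retain n, b and spot area, classifying rings separately. Comparing b requires fixed settings that span both kinds of spot without saturation, and background from supplemented plasmid-free cells.

A single time point also discards persistence. Tryptophan-free regrowth removes the dim spots within 12 hours, although signal weakens, while the induced pTA962 fraction is still near one half at 18 hours.

For the control, therefore, grow pUE001 entirely without tryptophan, with 0.45 mM uracil and 0.16 mM thymidine, and image after 12 to 18 hours of regrowth.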